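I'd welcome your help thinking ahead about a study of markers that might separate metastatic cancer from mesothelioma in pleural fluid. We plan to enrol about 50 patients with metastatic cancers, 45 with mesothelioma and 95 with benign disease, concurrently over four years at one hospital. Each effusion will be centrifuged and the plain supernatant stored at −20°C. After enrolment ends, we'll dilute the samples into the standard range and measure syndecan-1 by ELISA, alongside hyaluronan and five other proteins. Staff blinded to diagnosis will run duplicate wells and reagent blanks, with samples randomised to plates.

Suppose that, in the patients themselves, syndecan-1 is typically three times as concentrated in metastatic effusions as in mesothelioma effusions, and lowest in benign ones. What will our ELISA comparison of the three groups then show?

Your earliest samples will spend about four years at −20°C, so some loss of immunoreactivity is possible. To distort the comparison, that loss would have to fall much more heavily on one diagnosis. Because you are enrolling concurrently and processing everything alike, each group should have a similar mix of old and recent samples, and a shared fractional loss leaves their ratios intact.

For scale, suppose the signal halved over four years. Even if the metastatic samples were on average a full year older than the mesothelioma samples, a threefold difference would only shrink to roughly 2.5-fold. Storage could therefore lower the absolute readings and add some scatter, but it is very unlikely to erase or reverse a gap this large. Randomised plates and blinding keep the assay itself from favouring any group.

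Your ELISA should show syndecan-1 highest in metastatic effusions, at roughly three times the mesothelioma level, and lowest in benign effusions. With 50 and 45 patients, the difference between the cancers should be statistically clear, although individual values will probably overlap.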